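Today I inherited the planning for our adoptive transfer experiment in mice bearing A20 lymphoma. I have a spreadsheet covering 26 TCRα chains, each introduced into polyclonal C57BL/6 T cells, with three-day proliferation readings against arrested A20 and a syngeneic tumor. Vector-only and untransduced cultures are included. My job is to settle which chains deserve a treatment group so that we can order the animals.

I can't assign groups yet. Killing can occur without measurable proliferation, so this sheet could hide roughly half our useful chains. I'll run arrested BALB/c splenocytes, which match A20's MHC, alongside the tumor, with C57BL/6 splenocytes for background. Beating the controls on either stimulator makes a chain a candidate. Because splenocytes may show antigens A20 lacks, only candidates that outkill control T cells on A20 and spare the syngeneic line will get mice. That "half" is loosely established, so I'll check killing by several chains that fail both screens too.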